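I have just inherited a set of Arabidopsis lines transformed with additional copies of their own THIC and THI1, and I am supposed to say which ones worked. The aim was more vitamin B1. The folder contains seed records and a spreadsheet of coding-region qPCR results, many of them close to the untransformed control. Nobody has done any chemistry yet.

What did those primers count? They saw native and introduced transcripts together, so I cannot reject anything yet. Both totals could be flat with free thiamin over tenfold higher. Apparently the plant lowers its own copies, THIC through its riboswitch and THI1 somehow without one. That is an inference, which native-only untranslated-region primers would let me test. First I need assays unique to each transgene's transcript, blank in wild type, plus separate LC–MS/MS values for thiamin and its two phosphates. Meanwhile I will label these lines as possibly active and thiamin-rich.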